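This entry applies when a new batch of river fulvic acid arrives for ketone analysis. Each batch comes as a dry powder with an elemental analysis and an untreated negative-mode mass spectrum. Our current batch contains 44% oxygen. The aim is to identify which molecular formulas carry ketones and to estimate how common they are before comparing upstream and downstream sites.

1. Calculate oxygen as milligrams × mass fraction / 16, because it sets the dosing scale. Here, 2 mg contains 0.055 mmol.
2. Prepare ammonium acetate/sodium cyanoborohydride doses of 2/0.4, 10/2 and 50/10 equivalents, plus replicate reagent-free controls. Never rely on one large excess, which can roughly halve labeling and look like underdosing. The optimum is poorly established across materials.
3. Use 1 mL of anhydrous methanol under argon, adding the hydride 30 minutes after the acetate so that imines can form.
4. Stir for 48 hours at room temperature. Extend to 168 only when higher conversion justifies poorer carbon recovery.
5. Evaporate, redissolve at pH 2 and extract. Use a fume hood, because acid can release hydrogen cyanide.
6. Adopt the dose where nitrogen-containing intensity and extracted nitrogen peak together, since intensity alone could reflect ionization.
7. Count gains of 1.0316 Da per ketone, setting the product-to-precursor ratio threshold so that control-only detections stay below 1% of treated detections.
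8. Report a lower bound, because reaction is incomplete, and note that aldehydes also count.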